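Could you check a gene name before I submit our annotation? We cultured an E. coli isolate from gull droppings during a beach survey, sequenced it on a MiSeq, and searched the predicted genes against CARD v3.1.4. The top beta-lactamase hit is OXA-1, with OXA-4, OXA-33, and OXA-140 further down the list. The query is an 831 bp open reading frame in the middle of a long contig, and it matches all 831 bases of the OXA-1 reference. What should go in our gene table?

Enter it as OXA-1, just as the top hit says. Your query is a complete assembled gene, and it is identical to a full-length reference from start to stop.

The names lower on your list do cause trouble when unassembled short reads are assigned one at a time. In that CARD release, OXA-33 and OXA-140 are partial copies of OXA-4, so reads from one gene can tie and scatter among labels. Someone whose reads mostly hit those two entries should trace them to OXA-4 and confirm by assembly, without defaulting to the better-known OXA-1. Your sequence already spans every position that separates these alleles, and its best match is a complete entry.

Finish with your routine annotation checks. Make sure that read depth across the gene is adequate and that the base calls are well supported. Then record one blaOXA-1 locus with its contig, coordinates, 100% identity, 100% reference coverage, and the database version. Leave the runners-up out of the table, since they are simply relatives aligning to the same locus.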